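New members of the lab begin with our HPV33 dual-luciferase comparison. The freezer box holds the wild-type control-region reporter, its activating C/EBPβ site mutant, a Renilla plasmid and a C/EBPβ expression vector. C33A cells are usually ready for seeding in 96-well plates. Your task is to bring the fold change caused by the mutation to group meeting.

1. Seed HeLa too. C33A can hide even a fourfold effect, perhaps because it has little BRM or BRG1 to drive SWI/SNF.

2. Pilot both reporters in both lines with a confirmed activating-site mutant. Outside results conflict, so check locally that this control lowers the signal.

3. Do not substitute the expression vector for that control. Excess factor can stimulate the promoter without proving that the site functions.

4. Quantify the site's contribution only where the control works, because a ratio near 1 elsewhere may just reflect the host.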